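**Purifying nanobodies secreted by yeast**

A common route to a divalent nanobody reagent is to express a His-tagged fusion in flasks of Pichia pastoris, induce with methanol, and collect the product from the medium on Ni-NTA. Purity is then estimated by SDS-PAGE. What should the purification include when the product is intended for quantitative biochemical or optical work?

It must deal with a contaminant that the gel does not assess. Such preparations can appear over 90% pure yet contain a yellow pigment absorbing near 400 nm. The pigment resists imidazole washing and, in practical experience, 1 M NaCl and 1% Triton X-100. Lauryldimethylamine N-oxide (LDAO) removes it without noticeable loss of protein.

Using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, wash the loaded resin with 20 column volumes containing 20 mM imidazole and then 20 containing 1% LDAO. Rinse with 30 volumes of buffer and elute with 300 mM imidazole. Detergent carryover is unknown and should be measured for sensitive applications.

The treatment is established for related divalent fusions, one of which is known to retain antigen binding. Other proteins or resins call for a split preparation, with half washed in LDAO and half in buffer. Compare recovery by gel, and spectra and activity at equal concentrations. Omit the detergent if even the concentrated control lacks absorbance at 350–500 nm. Adopt it when it eliminates color and preserves both yield and function.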